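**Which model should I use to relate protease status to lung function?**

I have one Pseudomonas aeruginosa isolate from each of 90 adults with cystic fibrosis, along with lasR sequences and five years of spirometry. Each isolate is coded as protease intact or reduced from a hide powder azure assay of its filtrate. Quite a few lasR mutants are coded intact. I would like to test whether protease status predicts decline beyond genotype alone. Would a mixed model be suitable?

Those codes come from dye released when any protease in a filtrate digests dyed hide. Some lasR mutants keep that signal despite losing most of their casein and elastin activity, even where reference controls behave properly. Your intact group may therefore contain deficient isolates, which would distort the very effect you want to estimate.

Rebuild that variable first. Test replicate filtrates, matched for harvest density, on skim milk agar and Elastin-Congo Red. Convert the readings using wild-type dilutions. Have someone blind to genotype and outcome set thresholds between proficient and deficient controls, preferably including clinical pairs. Code two low activities as reduced regardless of the old value, and two retained activities as intact. Retest unclear isolates and record persistent splits separately. Keep mutants that prove intact, because lasR alleles and regulons vary.

No general error rate is available for a statistical correction, so tabulate old against new codes to see your own. Then fit your mixed model with patient-level intercepts and slopes, relevant confounders, and interactions of time with both genotype and protease status.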